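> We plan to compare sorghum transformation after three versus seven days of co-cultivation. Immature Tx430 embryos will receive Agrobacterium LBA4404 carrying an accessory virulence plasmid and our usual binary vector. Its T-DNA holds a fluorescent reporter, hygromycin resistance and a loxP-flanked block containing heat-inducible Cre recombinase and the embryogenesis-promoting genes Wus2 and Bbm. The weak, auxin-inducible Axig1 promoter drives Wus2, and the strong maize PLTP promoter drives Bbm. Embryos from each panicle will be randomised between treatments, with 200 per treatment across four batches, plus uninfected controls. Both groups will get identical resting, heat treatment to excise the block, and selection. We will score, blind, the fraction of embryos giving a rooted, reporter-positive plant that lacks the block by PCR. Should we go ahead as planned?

The embryos start out comparable, since each panicle feeds both treatments. During co-cultivation they receive T-DNA, and Wus2 and Bbm begin driving somatic embryo formation. The seven-day group therefore gets more bacterial exposure and is four days further developed when heated. That could change survival or excision, but both are real consequences of choosing the longer protocol. They would only be confounders if you claimed that any gain came from DNA delivery alone.

Could the extra days of morphogenic expression spoil regeneration? As I understand these promoters, they keep expression fairly restricted, and you then remove the genes. Any remaining harm will show up in your count of rooted plants. Leaky Cre could remove the block early, but that too would be a true cost of the protocol. The same goes for embryos lost to bacterial overgrowth, provided they stay in the denominator.

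Through resting and selection, transient fluorescence fades, and cells that were merely stimulated by Wus2 from their neighbours face hygromycin. Any escapes should fail your reporter criterion. One embryo may yield several sibling shoots, but you score the fraction of embryos that succeed, so these cannot inflate the result.

Finally, tissue goes into the PCR, possibly with surviving Agrobacterium whose binary vector still carries the block. This could make a correctly excised plant look unexcised, perhaps more often after seven days. However, by then you are sampling newly grown leaves, weeks after infection and presumably after antibacterial treatment. Nothing you describe suggests persistent contamination with your usual system, so I regard this as a small risk that does not justify changing the design.

With 200 embryos per treatment, you should resolve a difference of roughly ten to fifteen percentage points, depending on the baseline and batch variation, though a smaller one could be missed. I cannot tell which duration will win, but I am fairly confident that the comparison is fair and that the endpoint measures what you need. Yes, go ahead as planned.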